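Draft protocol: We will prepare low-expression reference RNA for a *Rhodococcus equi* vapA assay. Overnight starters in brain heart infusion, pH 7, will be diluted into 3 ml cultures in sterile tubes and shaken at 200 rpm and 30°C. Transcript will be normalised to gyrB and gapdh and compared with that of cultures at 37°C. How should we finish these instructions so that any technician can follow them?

Comments: "Sterile tubes" lets each technician choose a material that touches the cells throughout growth. Supplies that meet one description can differ in unlisted ways, and their effects get credited to the organism. Virologists meet this when two stocks of one strain grow differently at equal infectious doses, probably because one carries uncounted defective particles.

Here the variable supply is the tube. For unknown reasons, some plastic tubes raise vapA mRNA at 30°C about 70-fold over glass, and lots of one product differ. Your reference could be largely switched on, making a sound assay look insensitive. Add these steps.

1. Specify glass for every growth vessel, including starters.
2. Start three independent cultures at OD600 0.1 in loosely capped 16 mm tubes, with matched glass cultures at 37°C.
3. Harvest at the same growth phase, and check for a contrast on the order of a hundredfold.
4. Allow a plastic lot only if several of its tubes match glass at 30°C, and record its number.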